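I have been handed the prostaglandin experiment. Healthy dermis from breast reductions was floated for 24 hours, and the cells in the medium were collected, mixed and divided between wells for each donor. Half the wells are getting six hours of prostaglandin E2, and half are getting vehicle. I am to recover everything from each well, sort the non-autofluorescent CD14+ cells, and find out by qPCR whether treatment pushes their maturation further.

Is CD14 enough here? It would fail against a digest, where CD1c− macrophages that never emigrate accompany the migratory CD1c+ dendritic cells. I would then need CD14+CD1c+ cells from both preparations to avoid reading subset differences as maturation.

However, both my arms come from one pool of emigrants, divided after migration, so they start with the same composition. I will sort CD14+ cells as planned and compare treatment with vehicle within donors. Reports on which cells emigrate are mixed, so I can check a spare aliquot for CD1c when describing them.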